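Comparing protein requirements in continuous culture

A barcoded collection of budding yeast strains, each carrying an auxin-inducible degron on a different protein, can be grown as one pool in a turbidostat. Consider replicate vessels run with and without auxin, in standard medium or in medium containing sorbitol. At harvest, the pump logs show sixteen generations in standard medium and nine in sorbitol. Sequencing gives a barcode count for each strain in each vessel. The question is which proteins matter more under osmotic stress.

A quick ranking by log2 fold change (LFC) per generation can mislabel ordinary essential proteins as osmotic stress factors. A barcode that bottoms out in both media has the same loss divided by nine in one and sixteen in the other. Every replicate repeats the error.

Plot the sixteen-generation LFCs against the nine-generation LFCs. A straight trend of slope 16/9 permits simple scaling. Otherwise, proceed as follows.

1. Working in counts per million, average each medium's auxin-free vessels to obtain baselines, b, and discard sparse barcodes.
2. Turn each auxin-treated abundance, x, into doublings: n = m + log2((x + 0.5)/b), where m is the vessel's generation number.
3. Align all treated vessels in one barcode-by-sample matrix with limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*.
4. Compute b × 2^(n* − m), restore the original read totals and round. Keep untreated counts as they are.
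5. Test the interaction in DESeq2 using ~ condition * exposure. Exposure is treated/untreated if the replotted slope is near one, or generations of treatment if it matches 16/9.

The correction has not been benchmarked and can erase a real library-wide difference, so verify candidates in single-strain cultures.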